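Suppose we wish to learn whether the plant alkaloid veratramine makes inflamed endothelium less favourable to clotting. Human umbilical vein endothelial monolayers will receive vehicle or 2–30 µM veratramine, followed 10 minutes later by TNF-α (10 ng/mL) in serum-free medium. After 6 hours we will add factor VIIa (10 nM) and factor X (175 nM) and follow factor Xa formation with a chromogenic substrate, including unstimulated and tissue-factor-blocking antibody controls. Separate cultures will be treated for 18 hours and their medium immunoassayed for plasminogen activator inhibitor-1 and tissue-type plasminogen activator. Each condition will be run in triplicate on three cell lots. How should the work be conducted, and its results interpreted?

Let's start with what we are measuring. TNF-α induces tissue factor, which allows VIIa to activate X at the cell surface. It also raises PAI-1, usually with much less change in t-PA, shifting the balance against fibrinolysis.

Could veratramine lower these signals just by damaging cells? To halve them through cell loss, we would need to lose roughly half the monolayer, which we would readily see under the microscope. Subtler injury tends to expose phosphatidylserine and increase tissue factor activity, working against a false reduction in Xa. General failure of secretion should lower t-PA along with PAI-1, so we have a useful internal check. Toxicity is most plausible at 30 µM after 18 serum-free hours, and a parallel viability reading will cover that, but it is an unlikely explanation for a selective, graded response in intact monolayers.

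We should also consider residual alkaloid inhibiting VIIa or Xa directly. Washing before adding the factors should leave too little to matter, and adding the final wash to purified Xa is an easy check for the latter.

So we can go ahead, using confluent, early-passage cells and equal solvent in all wells. At 6 hours we wash, add the factors in calcium-containing buffer at 37 °C, stop timed samples with EDTA, and read chromogenic rates against Xa standards within the linear range. TNF-α should raise activity well above the unstimulated level, and the blocking antibody should remove most of that rise. At 18 hours we clear the medium and assay both proteins, comparing treatments within each lot. A concentration-dependent fall in antibody-sensitive Xa generation, together with lower PAI-1 and preserved t-PA, would mean that veratramine makes inflamed endothelium less procoagulant and probably more permissive of fibrinolysis. Since the immunoassays measure antigen, that last point remains an inference, and pretreatment shows prevention of activation rather than its reversal.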